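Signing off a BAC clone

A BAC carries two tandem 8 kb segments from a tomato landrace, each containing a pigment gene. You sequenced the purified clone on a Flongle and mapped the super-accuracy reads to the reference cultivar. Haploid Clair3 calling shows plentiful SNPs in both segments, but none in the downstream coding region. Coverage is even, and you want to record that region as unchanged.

Record it as unresolved for now. When long repeats carry dense variation, reads can land on the neighbouring copy, producing mixtures that most callers may silently skip despite even coverage.

Compare allele fractions in both segments with the noise in the vector backbone. Then, most importantly, assemble across both segments or take consensuses from reads anchored in unique sequence on either side. Count the supporting reads, and sign off only if the mixtures disappear and the region matches. Also run Medaka with the matching model, verifying its calls against those consensuses because its advantage is thinly documented.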